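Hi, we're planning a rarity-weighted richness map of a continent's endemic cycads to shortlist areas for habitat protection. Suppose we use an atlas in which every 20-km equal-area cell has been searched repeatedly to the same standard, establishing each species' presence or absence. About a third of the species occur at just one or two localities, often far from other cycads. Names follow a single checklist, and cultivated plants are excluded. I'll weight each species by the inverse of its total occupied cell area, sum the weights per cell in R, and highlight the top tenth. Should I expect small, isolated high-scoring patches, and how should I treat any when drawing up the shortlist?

Each cell covers 400 square kilometres, so a species confined to one cell contributes 1/400 there, while a species occupying a hundred cells contributes a hundredth of that to each. One single-cell endemic therefore outweighs dozens of widespread species. With a third of the species at only one or two localities, often far from other cycads, I should expect small, isolated peaks.

Could those peaks have entered through the records? Uneven effort can make a species look rare or a well-visited cell look rich, but every cell was searched repeatedly to the same standard, and absences are established. A synonym could create a false endemic, but the names follow one checklist. Garden specimens could create remote outliers, but cultivated plants are excluded. The species are also endemic to the continent, so the map boundary does not truncate their ranges and inflate their weights.

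Gridding changes things a little. A locality straddling a boundary splits its weight between two cells, although each half remains large compared with the contribution of a widespread species. Equal-area cells remove any distortion with latitude. Summing then loses species identity, so a high score may represent one very restricted cycad or several moderately restricted ones, but both are what I intend this index to reward.

The last step is turning the top tenth into a shortlist. If I smoothed the map, imposed a minimum patch size or discarded lone cells as noise, I could remove the entire known range of a species. Nor does a lone cell imply too little habitat to be worth protecting, since a cycad population can persist in a small fraction of 400 square kilometres.

I see little risk that these patches are artefacts, and a clear cost to tidying them away. I'll make the map as planned and keep isolated high-scoring cells on the shortlist on the same terms as the larger clusters.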